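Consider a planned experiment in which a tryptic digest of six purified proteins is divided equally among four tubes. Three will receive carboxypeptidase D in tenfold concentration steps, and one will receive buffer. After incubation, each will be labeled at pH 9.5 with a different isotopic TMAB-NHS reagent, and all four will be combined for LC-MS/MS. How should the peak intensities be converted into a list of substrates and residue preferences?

A hasty calculation would count every diminished peak as cleavage and could list peptides the enzyme never touched. Following the signal shows why.

1. Write a peptide's intensity as I = A × k × (1 − c) × f. Here A is its starting amount, k its instrument response, c the fraction cleaved, and f the fraction of surviving peptide recovered in the expected tagged form.

2. Equal aliquots share A, and pooled isotopic forms have approximately the same k. Since c is zero in the control, I(enzyme) / I(control) = (1 − c) × f(enzyme) / f(control).

3. The ratio therefore measures cleavage only when f matches across channels. Experience at the bench is that peptides containing Cys, Tyr or His vary between channels without following dose, so their ratios cannot be read this way.

4. Assume, as is likely but unproven, that reagent impurities produce the iodinated Tyr and His and cyanylated Cys seen in such samples. Unequal conversion would change f, so the unmodified peak itself would be biased. Deleting only modified forms would leave that error intact.

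5. Whatever the cause, exclude all forms of these peptides and count them. To identify them, search with TMAB on N-termini and Lys, allowing nontryptic C-termini. Include variable Met oxidation, Tyr and His iodination (+125.897 and +251.793 Da), and Cys cyanylation (+24.995 Da). Exclusion is workable, though its superiority to unfiltered analysis has not been demonstrated.

6. For other peptides, take f as equal, accepting some scatter. This gives c = 1 − I(enzyme) / I(control). Reassign tags between replicates, since c belongs to the enzyme treatment and should follow it.

7. Evaluate c at the highest dose, where substrates fall most. Working thresholds are c ≥ 0.60 for good substrates and 0.20 ≤ c < 0.60 for weak ones. Treat rising products separately.

Build the specificity profile from the retained peptides, and mark Cys, Tyr and His as untested.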